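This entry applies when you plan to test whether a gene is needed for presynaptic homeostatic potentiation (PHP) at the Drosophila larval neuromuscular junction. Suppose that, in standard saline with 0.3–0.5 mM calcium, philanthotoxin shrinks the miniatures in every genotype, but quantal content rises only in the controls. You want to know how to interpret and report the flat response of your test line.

A flat response can arise either because the synapse cannot potentiate without the gene or because PHP is induced but cannot be expressed in low calcium. A mutant of the second kind can compensate fully at a roughly physiological 1.5 mM, although why its expression is calcium-sensitive is unknown. Such mutants are unusual, with loss of Pi3K68D a known example, but low-calcium recordings cannot tell the two kinds apart.

The fix is to repeat the experiment at both your original calcium concentration and 1.5 mM. At each, record the test and control genotypes with and without philanthotoxin (15 μM for 10 minutes). Use one magnesium concentration and one recording method throughout, since changing either could contribute to an apparent recovery. HL3 saline with 10 mM magnesium and two-electrode voltage clamp works, and clamping avoids nonlinear summation.

Divide mean evoked amplitude by mean miniature amplitude to obtain quantal content. Compare treated with untreated muscles of the same genotype at the same calcium. If miniatures halve, full compensation doubles quantal content. Inspect untreated release too, because it can be normal at low calcium yet reduced at high calcium.

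If PHP returns, add 0.7 and 1.0 mM to locate the transition. Then incubate with philanthotoxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation points to an expression defect. You can also record at both concentrations in a GluRIIA mutant background, where induction occurs in the living larva. The whole-animal Pi3K68D mutant retains induction and recovers abruptly between 0.5 and 0.7 mM, but check these features in your own line.

Report a block that lifts as a calcium-sensitive defect. Reserve "required" for a block at both concentrations while controls compensate, and state the calcium range tested.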